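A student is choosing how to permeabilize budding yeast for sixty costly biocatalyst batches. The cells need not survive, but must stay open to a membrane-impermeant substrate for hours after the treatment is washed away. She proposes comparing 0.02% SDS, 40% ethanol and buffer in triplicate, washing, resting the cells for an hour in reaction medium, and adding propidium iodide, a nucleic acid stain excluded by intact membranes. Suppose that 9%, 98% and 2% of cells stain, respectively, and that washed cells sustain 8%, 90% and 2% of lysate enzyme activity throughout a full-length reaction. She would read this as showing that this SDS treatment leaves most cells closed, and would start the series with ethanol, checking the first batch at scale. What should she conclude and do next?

The choice of ethanol rests on the activity coming from cells that stay open, and I notice that nobody has measured where the enzyme sits during the reaction. Could ethanol have damaged the cells so that enzyme seeps out and works in the medium? Washing would remove whatever escaped early, so reaching 90% of lysate activity would require nearly all of it to stay through the washes and leave promptly afterward. I know that the yeast wall tends to retain large proteins after the membrane is damaged, which makes that timing look contrived. Even some leakage would still give her product, and she has stated no need to reuse the cells.

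Might the cells reseal? She adds the dye after washing and an hour of rest, and 98% still stain. Propidium iodide could admittedly pass where her substrate cannot, but activity holds throughout a full reaction, while buffer-treated cells give only 2%. That tests the access she needs for as long as she needs it.

I should also try the opposite reading of SDS, in which it opens the cells but inactivates the enzyme. Then I would expect many stained cells with little activity. Instead, 9% staining sits beside 8% activity, as I would expect if a small minority were open and working normally. To rescue the alternative, this mild treatment would also have to strip most cells of their nucleic acids, which I find implausible. SDS might open cells briefly before they recover, but those cells are closed for her purpose. A higher dose might work, but her claim covers only this treatment, and there is little to gain over 90%.

That leaves the possibility that ethanol mixes differently or gets diluted in a large, wet pellet. Her planned check of the first batch meets that risk before the other fifty-nine are committed.

I am confident in her reading. She should conclude that this SDS treatment leaves most cells closed after washing, and start the series with 40% ethanol exactly as proposed.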